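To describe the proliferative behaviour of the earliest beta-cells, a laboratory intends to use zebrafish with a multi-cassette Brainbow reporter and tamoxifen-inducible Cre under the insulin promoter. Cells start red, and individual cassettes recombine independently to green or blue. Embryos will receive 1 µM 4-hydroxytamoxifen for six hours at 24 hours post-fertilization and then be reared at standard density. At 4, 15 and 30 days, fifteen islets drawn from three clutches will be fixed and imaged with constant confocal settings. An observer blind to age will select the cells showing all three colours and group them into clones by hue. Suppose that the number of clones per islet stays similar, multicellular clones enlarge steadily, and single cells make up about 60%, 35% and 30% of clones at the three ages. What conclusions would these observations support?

Your count begins with beta-cells that express Cre during the pulse. Only those recombining at least two cassettes, one to green and one to blue, while retaining red, enter the scored set. You therefore leave most colour outcomes behind, but that selection should be largely unrelated to later proliferation. The recombined DNA passes to daughters and remains visible as long as the insulin promoter is active.

Cells could also enter the set later if Cre acts without inducer, and a newly labelled cell would look like an undivided founder. To explain your 30-day singles, leak would have to supply nearly a third of all clones, each through two events. That should increase the clone count as the islet grows, unless founder loss happened to balance it. Your count stays level and the single-cell fraction falls, so substantial leak is unlikely. Vehicle-treated siblings at 30 days would confirm this directly.

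Cells could leave the set by dying or silencing the promoter, but the stable count also argues against much loss of whole clones. At the final grouping step, a stray daughter could be scored as a single, or two similar hues could be merged. Extensive scattering would raise the count and extensive merging would lower it, so these errors are probably minor. An occasional single may still be the survivor of a divided pair.

Your observations would support the conclusion that the earliest beta-cells persist and differ in proliferative behaviour. Some divide early and form clones that keep enlarging. About half of those still single at 4 days go on to divide, mostly by 15 days, while roughly 30% of the labelled founders apparently remain undivided for the month. That figure is a share of clones, not of all beta-cells, and it indicates prolonged quiescence without showing that these cells are unable to divide.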